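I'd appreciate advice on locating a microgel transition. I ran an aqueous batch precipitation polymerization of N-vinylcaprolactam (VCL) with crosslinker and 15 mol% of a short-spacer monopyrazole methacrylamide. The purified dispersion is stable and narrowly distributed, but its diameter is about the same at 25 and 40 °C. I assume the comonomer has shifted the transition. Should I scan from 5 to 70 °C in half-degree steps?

Check by quantitative proton NMR how much VCL your particles contain. At your feed, a quickly consumed comonomer with pyrazole close to the backbone can build well-formed particles almost entirely on its own. A wider scan cannot find a poly(VCL) transition in those.

Put a known mass m, in grams, of dialyzed, dried product in deuterated chloroform with s moles of benzyl benzoate. Select an unobstructed pyrazole resonance above 6 ppm. The comonomer amount is n = s × A/B, where A and B are the integrals per proton for pyrazole and standard. With comonomer molar mass M, and crosslinker neglected, the VCL amount is v = (m − nM)/139.2. Compare n/(n + v) with your intended 0.15.

Then take just two size readings, at 20 and 50 °C. If they agree and poly(VCL) resonances are missing, make a new batch. A long-spacer pyrazole methacrylate is your best option. To keep your monomer, reduce its feed or give VCL and crosslinker a head start of about three minutes. Expect some excess comonomer even then, and adjust the timing from the measured composition.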